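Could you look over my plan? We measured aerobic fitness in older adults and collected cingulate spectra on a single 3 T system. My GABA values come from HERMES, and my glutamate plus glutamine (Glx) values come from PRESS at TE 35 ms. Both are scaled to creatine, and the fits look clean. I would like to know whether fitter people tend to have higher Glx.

Most people would first correlate Glx with fitness, and here that is right. Trouble arises when adult Glx comes from HERMES. Its sum spectrum, despite keeping every transient without subtraction, usually gives greater relative scatter than its GABA difference spectrum and can follow linewidth. Neither reliably reproduces short-TE PRESS rankings, even after rescaling. Findings vary between labs, so check against paired PRESS before ever using either. Your Glx already comes from short-TE PRESS. Go ahead with a Spearman correlation, controlling for linewidth as usual.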